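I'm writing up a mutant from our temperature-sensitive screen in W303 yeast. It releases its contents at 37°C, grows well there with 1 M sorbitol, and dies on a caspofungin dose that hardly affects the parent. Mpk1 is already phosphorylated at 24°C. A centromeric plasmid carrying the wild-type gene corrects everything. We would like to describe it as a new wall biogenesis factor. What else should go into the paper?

For now, you can claim constitutive cell wall stress. A cell overfilled with glycerol reinforces its wall against the extra turgor, suffers when caspofungin blocks that reinforcement, and survives heat when sorbitol eases the pressure. Your plasmid would correct this just as well as a weak wall.

Start deleting both GPD1 and GPD2 in your mutant, since this tests causation and single deletions can miss the effect. Then recheck lysis, drug sensitivity and phospho-Mpk1. Homozygous diploids help because they lyse more clearly and pick up suppressors less easily.

Meanwhile, wash log-phase mutant and parent cells into water at roughly 0.7 A600. Add Zymolyase 20T to 150 µg/ml and divide successive readings by the initial one. Run samples without enzyme too, as water alone shocks cells. Separately, measure intracellular glycerol in unstressed cultures and normalize to density. Include fps1Δ, which should read many times higher than the parent.

Faster digestion, normal glycerol and no rescue would support your proposed function. Slower digestion, high glycerol and rescue would point to glycerol homeostasis. Insist on agreement, because digestibility is not strength and remodeling can make real wall mutants resistant.

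If glycerol is responsible, ask whether too much is made or too little escapes. Cross in fps1Δ and compare single and double mutants at a semi-permissive temperature, searching around 34.5°C. An overproducer should aggravate the fps1Δ defect, while a mutant with inactive Fps1 should add nothing. Confirm by following labeled glycerol release after hypo-osmotic shock, correcting for the poorer loading of channel mutants. Rescue by multicopy FPS1 and resistance to 5–10 mm-scale arsenite, meaning 5–10 mmol per liter, would also support impaired transport, since arsenite enters through Fps1. Don't rely on an Fps1 blot, because poorly active channels can be abundant.

Finally, describe turgor as inferred. This explanation rests on one strain background, so your own tests must carry the claim.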